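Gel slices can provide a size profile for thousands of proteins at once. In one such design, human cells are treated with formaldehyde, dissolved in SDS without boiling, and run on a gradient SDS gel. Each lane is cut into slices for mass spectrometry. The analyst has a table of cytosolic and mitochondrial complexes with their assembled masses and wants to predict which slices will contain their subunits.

Verify crosslinking in each compartment before assigning slices by assembled mass. SDS breaks noncovalent contacts, so a protein migrates with only its covalently attached partners. With none, apparent mass divided by monomer mass is about one, however large the original complex. Linking success varies, so cytosolic shifts cannot vouch for the mitochondrial matrix, where the small mitoribosomal subunit and Complex I may yield monomers despite heavy fixation. Evidence for that pattern is limited. Calculate the ratio for a known complex per compartment, and check values near one against a native gel.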